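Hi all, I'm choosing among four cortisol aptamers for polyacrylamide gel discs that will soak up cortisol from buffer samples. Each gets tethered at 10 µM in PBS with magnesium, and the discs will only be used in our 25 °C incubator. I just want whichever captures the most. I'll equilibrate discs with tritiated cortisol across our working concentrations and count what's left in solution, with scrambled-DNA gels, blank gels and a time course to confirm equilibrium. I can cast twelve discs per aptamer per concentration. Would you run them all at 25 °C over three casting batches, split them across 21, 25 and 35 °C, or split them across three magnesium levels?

The discs will work at 25 °C in PBS with magnesium, and the choice rests on how much cortisol they take up there. Aptamers can change rank with temperature because their folding and binding energetics differ, but a winner at 21 or 35 °C would be of no use in this incubator. Splitting that way leaves only four discs per aptamer and concentration at the temperature that counts. Magnesium can also change folding, yet I see no indication that it will vary in use, so three levels would answer a buffer optimization question you haven't posed.

What else could separate the four sets of discs besides their binding? Cortisol could partition into polyacrylamide, stick to the vessel or associate weakly with DNA, and the blank and scrambled gels account for those losses. One aptamer might equilibrate more slowly and look weaker at an early reading, which the time course covers. Counting the remaining solution means the gel cannot quench the signal differently between candidates, and the same tracer and buffer are used throughout.

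The aptamers might also differ in how efficiently they are tethered or how well they survive polymerization. That would confuse a comparison of intrinsic affinities. For your purpose, though, it is part of the performance being chosen, since an aptamer that incorporates poorly makes a disc that captures less. Testing across the working concentrations likewise takes in both affinity and capacity without needing to separate them.

That leaves casting itself. Polymerization, disc volume and incorporation can vary from one preparation to the next, and the depletion readout would feel all three. Twelve discs from a single cast could make a lucky preparation look like a better sequence. Independent batches show whether the advantage recurs, which is what you will rely on whenever you make more.

I would run everything at 25 °C over three casting batches, with four discs per aptamer per concentration in each, and take the aptamer that captures the most across those batches.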